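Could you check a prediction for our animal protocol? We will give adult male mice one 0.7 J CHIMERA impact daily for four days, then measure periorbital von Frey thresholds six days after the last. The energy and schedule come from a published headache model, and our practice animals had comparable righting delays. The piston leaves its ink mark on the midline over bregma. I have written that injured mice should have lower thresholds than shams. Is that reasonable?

Yes, keep that prediction. Matching the dose and righting delay can mislead when the piston lands about 5 mm forward of bregma, because those hits delay righting yet can leave facial thresholds near sham. Your ink mark is over bregma, the site associated with allodynia on this schedule, so that concern does not apply. Expect a clear drop. Randomize the mice to injury or sham, give both groups the same anesthesia, and keep your current head positioning. Test blind to group, and report the threshold difference with its confidence interval.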